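A brief touch from an activated T cell can leave a natural killer cell wearing CD3. That is the very molecule we use to recognise T cells. So culture the two together, sort them by the usual rule, and you put real killer cells in the wrong bin.

Now take the mouse midbrain, where a fluorescent reporter, Pitx3-eGFP, is used to collect dopamine neurons. It also glows in neurons with little or no dopamine machinery. Pool everything green, and you credit dopamine cells with their neighbours' transcripts. In both cases, the label covers more than its reputation suggests.

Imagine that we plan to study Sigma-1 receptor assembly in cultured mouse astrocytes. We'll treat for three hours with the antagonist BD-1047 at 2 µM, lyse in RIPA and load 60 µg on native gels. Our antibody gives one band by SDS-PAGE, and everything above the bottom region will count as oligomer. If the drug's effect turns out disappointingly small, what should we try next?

Notice that one label decides identity under conditions where nobody has checked it, and that is how strangers get counted. The antibody is our CD3 or our reporter. Moving to a native gel is our change of conditions, and the summed upper signal is our mixed pool. Suppose that background up there equalled all the real signal. A rise from 10% to 80% oligomer would read as 55% to 90%, and we'd call astrocytes poor responders.

Those cell biologists can name their intruders, whereas ours is unidentified. We do know that heavily loaded native blots of a cell line can show a strong top band that outlasts deletion of the receptor and fades with lighter loading. It is probably non-specific, however clean the denaturing blot. In astrocytes, that gives us grounds to check.

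So run wild-type and knockout astrocytes together, at 25 and 60 µg, with and without antagonist. The middle oligomers and lower protomers should be missing from the knockout, and the drug should move signal from lower to middle. If so, and the top persists, drop it and divide the middle by the sum of middle and lower.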